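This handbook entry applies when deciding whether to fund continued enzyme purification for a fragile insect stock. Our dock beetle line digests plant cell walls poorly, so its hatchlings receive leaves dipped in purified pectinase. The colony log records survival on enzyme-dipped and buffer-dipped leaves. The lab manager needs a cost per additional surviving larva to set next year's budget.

1. Before costing, rear groups on boiled pectinase and albumin alongside the usual two, matching protein mass. Larvae unable to open leaf cells may benefit from any accessible protein, so the log can overvalue activity.

2. Allow enough larvae to distinguish these groups from both extremes, because they may fall about midway. Pilot this, since evidence is limited.

3. Credit catalysis only with survivors gained over boiled enzyme, because the remainder needs no activity.

4. Cost albumin's gain over buffer separately, because cheap protein may deliver part of the rescue.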